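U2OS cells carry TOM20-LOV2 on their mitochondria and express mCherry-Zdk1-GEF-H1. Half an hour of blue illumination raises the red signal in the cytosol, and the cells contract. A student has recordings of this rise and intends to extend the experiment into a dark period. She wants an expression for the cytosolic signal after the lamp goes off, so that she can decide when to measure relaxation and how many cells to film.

The expression follows from what a released molecule needs in order to return.

1. Let the signal be F_base before illumination and F_lit at full release. The released pool contributes A = F_lit − F_base.

2. In darkness, LOV2 regains its binding conformation within tens of seconds. If that were sufficient, the signal would follow F_base + A exp(−kt) and approach baseline within about three minutes.

3. Binding also requires mobile cargo and a reachable anchor. Plain TOM20-LOV2 tends to aggregate and recaptures this cargo poorly. If only a fraction q can return, a simple model is F(t) = F_base + A(1 − q) + Aq exp(−kt).

4. Neither the rise nor LOV2 photochemistry determines q, and k need not equal the reversion rate. Any fit must therefore leave both plateau and rate free.

5. Rearranging at the final time gives R = (F_lit − F_end)/(F_lit − F_base), which approaches q after a long wait. Obtain each F as the bleach-corrected minimum epifluorescence in a region clear of the nucleus and dense mitochondria.

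6. An equal mixture of cells with R = 1 and R = 0 averages to 0.5, which describes none of them. Calculate R individually, confirm mitochondrial return and inspect for aggregates. Measure relaxation only where cargo returns, and state the number excluded.

The student should therefore build the anchor with moxBFP, flanked by coiled-coil linkers, between TOM20 and LOV2, imaging that tag last to avoid activating LOV2. She should still expect only about half the cells to recover, and film at least double her target. A starting schedule is about 3 µW near 427 nm for 30 minutes, three decreasing steps over 10 minutes and 33 minutes of darkness, with power calibrated against release.

The plain anchor's failure is known only qualitatively, so her values of q and k must come from a pilot at the full exposure.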